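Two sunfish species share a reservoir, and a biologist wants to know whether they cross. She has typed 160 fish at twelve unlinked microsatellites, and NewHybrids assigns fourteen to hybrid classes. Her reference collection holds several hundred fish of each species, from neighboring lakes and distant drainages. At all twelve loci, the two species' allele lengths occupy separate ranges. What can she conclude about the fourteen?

Start from inheritance: each fish receives one allele per locus from each parent. When recurrent mutation has given both species alleles of equal length, a pure fish can draw a combination that looks mixed. A small panel of such loci can invent hybrids, so its calls need independent confirmation.

Here, large reference samples from near and far share no lengths. Each allele therefore identifies its species, and the usual calculation applies.

For L loci, define h = (number of species B alleles)/(2L), and let H be the fraction of loci with one allele from each species. Mendelian segregation gives these expectations:

- A pure fish has h = 0 or 1, and H = 0.
- An F1 receives one complete set from each species, so h = 0.5 and H = 1.
- An F1 transmits either allele with probability one half, so F2s average h = 0.5 and H = 0.5.
- First backcrosses likewise average h = 0.25 or 0.75, and H = 0.5.

Pure parents cannot supply the mixed genotypes. She should report the fourteen as hybrids, with their class probabilities.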